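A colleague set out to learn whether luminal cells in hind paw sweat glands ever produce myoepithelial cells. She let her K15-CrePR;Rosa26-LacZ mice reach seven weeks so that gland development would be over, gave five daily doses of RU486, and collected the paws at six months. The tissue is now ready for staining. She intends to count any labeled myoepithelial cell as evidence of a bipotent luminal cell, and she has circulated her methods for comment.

Waiting for mature glands was an understandable way to avoid multipotent progenitors, but it undermines this experiment. The K15 promoter appears to broaden its activity with age, and induction at seven weeks marks both layers of the coil. Myoepithelial cells cycle slowly, so one labeled during treatment could still be there at six months. She should expect such cells whether or not luminal cells are bipotent. Cutting treatment to two days would still mark them, and starting later is unlikely to help.

Her existing paws can show what the two coil layers do collectively. To identify luminal descendants, she needs to move induction earlier while keeping her endpoint.

She should first find a suitable dose for pups, then give it daily from postnatal day 5 through day 9. At day 22, she should collect a baseline group and stain for the reporter together with K8 for luminal cells and smooth muscle actin for myoepithelial cells. Confocal stacks will let her calculate, mouse by mouse, labeled myoepithelial cells divided by all labeled coil cells. A value near zero, with luminal labeling clearly above vehicle controls, justifies continuing. Anything else calls for a lower dose in that window or another validated luminal driver.

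The induced littermates should then live to day 180 with no further RU486. Vehicle-treated litters, caged separately and collected at the same age, will reveal spontaneous recombination. She should compare baseline and endpoint separately for coil, duct and epidermis. Bipotency becomes a candidate explanation only when myoepithelial labeling is greater than starting contamination and leak could account for.

Experience with early induction is mixed among laboratories, so she should verify the age difference in a pilot with pups and adults carrying the same reporter. The adults should show label in both layers. She should also bear in mind that LacZ can miss recombination that tdTomato would reveal.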